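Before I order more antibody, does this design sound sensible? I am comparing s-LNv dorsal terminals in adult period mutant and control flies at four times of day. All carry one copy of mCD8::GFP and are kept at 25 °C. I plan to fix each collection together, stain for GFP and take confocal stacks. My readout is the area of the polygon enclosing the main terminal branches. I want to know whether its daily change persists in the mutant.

Yes, go ahead with fixation and staining. Fixation becomes a problem in these neurons when the measurement depends on the thin filopodia that cover living boutons. Those disappear even in well-preserved tissue and have to be counted in fresh, unfixed brains. Your polygon is defined by the main branches, so it measures gross spread, for which fixed material is suitable. Fixing in batches also lets you sample many flies close to each intended time.

Collect both genotypes within the same narrow windows and process them identically. Mount the brains in a consistent orientation, with spacers so that the coverslip does not flatten them. Draw the polygons blind, using one rule for which branches qualify, and average the hemispheres to obtain one value per brain. Then test whether the effect of time of day differs between genotypes.

Membrane-targeted reporters and temperature may influence remodelling, so retain the matched copy number and temperature that you already have. Describe the outcome as a finding about arbor spread.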